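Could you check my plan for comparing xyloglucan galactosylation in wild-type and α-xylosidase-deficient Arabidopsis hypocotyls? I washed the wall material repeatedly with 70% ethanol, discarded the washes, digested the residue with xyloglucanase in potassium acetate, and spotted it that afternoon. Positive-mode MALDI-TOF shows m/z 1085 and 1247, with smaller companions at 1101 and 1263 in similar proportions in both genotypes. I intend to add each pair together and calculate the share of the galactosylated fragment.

Your plan is sound. A peak 16 Da above a sodium adduct needs a second look when the sample contains free oligosaccharides accumulated in tissue, particularly germinating seeds without α-xylosidase, where much of that pool can be oxidized. You discarded the free sugars with the ethanol washes. Your fragments were freshly cut from wall polymer in a potassium buffer, so potassium adducts are the reasonable reading in either genotype.

Assign 1085 and 1101 to the sodium and potassium adducts of Hex₄Pent₃, and assign 1247 and 1263 to those of Hex₅Pent₃. Apply the same baseline correction and integration settings to every spectrum. Add the first two areas to get A and the second two to get B, then calculate B/(A + B).

Average replicate spots within each digest, and compare genotypes using independent wall preparations. Describe the result as the galactosylated share of the signal from these two fragments. If you want a profile of the whole digest, include its other assigned xyloglucan fragments in the total.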